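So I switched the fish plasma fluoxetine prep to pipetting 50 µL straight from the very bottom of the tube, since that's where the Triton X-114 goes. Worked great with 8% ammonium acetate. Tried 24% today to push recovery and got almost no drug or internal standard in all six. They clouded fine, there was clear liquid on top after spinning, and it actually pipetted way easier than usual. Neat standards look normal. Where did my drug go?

Your drug is probably in a Triton X-114 band partway up the tube. At 20 to 30% ammonium acetate, plasma preps can form three layers, with the surfactant between two aqueous ones, probably in part because salt makes the solution denser. So you can still see clear liquid on top when the Triton has left the bottom. The easy pipetting suggests you sampled the salty lower aqueous layer, which explains losing the internal standard too.

If you kept the tubes, rewarm and respin them, then look for a viscous middle band. Its position can vary with conditions, so check the wall and meniscus too. Assay each layer separately after your usual dilution. Otherwise, make one spiked tube at each salt level, plus duplicates with a trace of a hydrophobic dye such as Sudan III to show where the surfactant goes.

I'd go back to 8%, since it worked. Compare samples spiked before and after extraction to see whether there is any recovery left to gain. If there is, try a higher pH first, since fluoxetine is a base, then 10% salt or slightly more Triton, rechecking the layers each time.

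If you want to keep 24% or rescue today's tubes, decant the upper aqueous layer, slowly withdraw the lower one with a microsyringe or gel-loading tip, and dissolve what remains. Decanting alone leaves salty liquid that dilutes the extract. If no layer forms, dilute today's tubes about threefold with water, rewarm and respin, which may rescue the samples.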